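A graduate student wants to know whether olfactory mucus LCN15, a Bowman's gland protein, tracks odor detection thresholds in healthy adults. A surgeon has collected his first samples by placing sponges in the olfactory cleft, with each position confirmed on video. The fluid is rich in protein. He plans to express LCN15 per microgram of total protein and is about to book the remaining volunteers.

**1. What is wrong with the usual reliance on a carefully placed sponge?**

Video confirms position, and yield confirms that protein was absorbed. Neither identifies its source. Because olfactory mucosa is deep and discontinuous, the sponge probably samples mostly respiratory secretions.

**2. How should he collect instead, and what will he gain?**

He should use head-down lavage. Each person kneels with their forehead on the floor and stays there for one minute after receiving 1 mL of 37°C saline in one nostril. They rise and let it drip into a tube, which is immediately frozen in liquid nitrogen for −80°C storage. Although watery, this fluid should carry about ten times more LCN15 per microgram of protein.

**3. How can he test this choice, given that little evidence exists?**

He can take a lavage and a cleft sponge from opposite sides, plus respiratory mucus from a ten-minute nostril sponge. For each method, enrichment equals (sample LCN15 ÷ sample protein) ÷ (respiratory LCN15 ÷ respiratory protein). Higher enrichment should decide, and a disappointing lavage should prompt a posture check.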